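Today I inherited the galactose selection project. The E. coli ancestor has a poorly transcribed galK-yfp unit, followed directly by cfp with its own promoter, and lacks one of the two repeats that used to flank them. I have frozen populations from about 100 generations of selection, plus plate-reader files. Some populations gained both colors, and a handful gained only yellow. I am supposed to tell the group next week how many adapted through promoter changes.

Selection acts on galK, and cfp is copied only when a duplication happens to include it. So I can take raised CFP as support for amplification, but flat CFP leaves galK dosage unknown.

Does the missing repeat rescue the simple reading? It doesn't, because repeat-independent duplications remain. Few will end in that short gap, but few substitutions may help enough either, and a duplication expands readily once it exists. My whole yellow-only group could be amplified.

I'll streak those populations and pick bright and ancestral-looking colonies, keeping unselected growth short so that arrays don't shrink. Then I'll run qPCR for galK and a distant single-copy reference. If both efficiencies are near 100%, copy number is 2^(−ΔΔCt), where ΔΔCt is the clone's galK-minus-reference Ct less the ancestor's. Ancestral replicates will show me the single-copy range.

I'll also sequence the same clones' promoters, since they could have both changes, and rebuild any mutations in the ancestor. Clones with neither change stay unassigned. Until then, my slide will just say "yellow only."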